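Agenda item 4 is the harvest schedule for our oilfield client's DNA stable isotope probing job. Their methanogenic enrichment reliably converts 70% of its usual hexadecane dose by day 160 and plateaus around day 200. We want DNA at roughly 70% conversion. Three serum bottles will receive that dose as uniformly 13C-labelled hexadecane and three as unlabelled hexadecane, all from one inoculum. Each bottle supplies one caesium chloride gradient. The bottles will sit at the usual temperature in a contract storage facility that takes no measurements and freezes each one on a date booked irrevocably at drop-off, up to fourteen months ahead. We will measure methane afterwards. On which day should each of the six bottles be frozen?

The tempting booking is day 160 for everything, so imagine opening those bottles and finding little heavy DNA. The degraders might have incorporated little carbon, their label might have been diluted, or they might simply not have consumed the substrate yet. Bicarbonate can dilute the label, especially in methanogens, but a date will not cure that, and growth through 70% of a fully labelled dose should mark the main degraders. Delay is the explanation that scheduling can address.

The shared inoculum, usual dose and usual temperature remove most reasons for delay. However, the reliable history belongs to ordinary hexadecane. The labelled material is a different preparation, with every carbon heavy. The isotope effect on a single reaction is usually only a few percent, which alone would shift the harvest by days. A longer lag is harder to exclude, because trace synthesis impurities or small rate changes could matter in a community living on very little energy. We have no evidence that this will happen, but nobody will be watching, and the unlabelled bottles cannot protect against it.

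The two possible mistakes have unequal costs. A late bottle suffers more cross-feeding, which blurs who ate first, but still contains labelled DNA. A bottle frozen during its lag may yield nothing, and three identical dates would fail together. Spreading the labelled dates sacrifices replication at 70%, a real loss, but protects a job that takes months to repeat. The controls follow a known curve and need only bracket the target.

Freeze the labelled bottles on days 160, 230 and 330, and the unlabelled bottles on days 140, 160 and 200. Use the methane measurements to identify the labelled bottle nearest 70% and its closest control by conversion. A substantial delay is an unproven risk, and I think it less likely than not, but it is too costly to ignore with irrevocable dates.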